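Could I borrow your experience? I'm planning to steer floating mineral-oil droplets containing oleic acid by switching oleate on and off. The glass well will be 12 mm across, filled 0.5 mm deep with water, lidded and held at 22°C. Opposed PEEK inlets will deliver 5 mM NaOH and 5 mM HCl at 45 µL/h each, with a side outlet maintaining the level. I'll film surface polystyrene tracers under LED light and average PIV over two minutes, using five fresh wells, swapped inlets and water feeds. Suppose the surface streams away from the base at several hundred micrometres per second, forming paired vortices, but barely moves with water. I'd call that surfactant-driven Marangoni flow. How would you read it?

Let's ride along with an oleic acid molecule. Near the base it loses a proton, becomes oleate and lowers the surface tension. The surface pulls it towards the acid, where it is protonated again. Water must return underneath or around the sides, so outward streaming and paired vortices fit. We should still ask what else could move a tracer that fast.

Each pump supplies 12.5 nL/s through a cross-section of roughly 6 mm², giving about 2 µm/s away from the inlets, and the water feeds check this directly. Those feeds lack density differences, but 5 mM solutions differ from water by only about two parts in ten thousand. In a layer 0.5 mm deep, buoyancy should give roughly micrometres per second. Charged tracers can also drift along ion gradients, but over millimetres that is similarly slow.

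Neutralisation releases a few microwatts, which the water and glass conduct away. The resulting warming is roughly a millikelvin, too little for the observed speed, while the lid and LED limit evaporation and heating. Dissolved NaOH slightly raises water's surface tension and HCl slightly lowers it, so the electrolytes alone would pull the surface towards the base, opposite to what we see. Swapping inlets covers tilt and geometry. Two-minute averaging could hide fluctuations, but would not create persistent streaming.

The tension difference we need is only of order 0.01 mN/m, easily supplied by a pH-sensitive surfactant. That also means trace fatty acids or material from the tracers could contribute alongside oleate. They would still be surfactants driving Marangoni flow, so they limit what we can say about the molecule's identity without overturning the proposed mechanism.

I would go ahead as planned and read that result as surfactant-driven Marangoni flow. I am fairly confident, because the competing mechanisms are much too slow or point the wrong way.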